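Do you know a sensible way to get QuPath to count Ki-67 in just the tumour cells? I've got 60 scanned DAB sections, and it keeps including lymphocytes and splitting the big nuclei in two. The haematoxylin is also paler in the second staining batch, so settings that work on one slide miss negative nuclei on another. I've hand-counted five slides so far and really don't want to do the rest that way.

Yes, detect all the nuclei first, then train an object classifier to pick out the tumour cells. Fix the staining difference before either step: set the image type to Brightfield (H-DAB), run Estimate stain vectors on a representative area from each batch, including some blank glass, and apply those values batch by batch.

In Positive cell detection, choose Optical density sum and a pixel size of 0.5 µm. To stop the splitting, raise sigma from 1.5 to about 2 or 2.5 µm, and increase the maximum area and background radius to suit your biggest nuclei. Lower the detection threshold for the pale batch until the negatives appear, because missing them inflates your index. If one setting still splits large nuclei or merges small ones, the StarDist extension usually copes better.

Next, add smoothed features at about 25 µm, mark examples of tumour, immune cells and stroma on several slides from both batches, and train a random trees classifier. Include positive and negative cells in each class, or it will learn that brown means tumour. Exclude dense lymphoid aggregates by hand.

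Score on Nucleus: DAB OD mean, starting near 0.2. Keep your five hand-counted slides out of training and compare the same regions, making sure both batches are represented. Once they agree within about five percentage points, script it, use Run for project and glance over each overlay.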